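When does waiting longer make a difference harder to see? Rapamycin slows the roots of Arabidopsis seedlings on solid medium, but growth can recover within two days, possibly because the drug precipitates. A final length blends inhibited days with recovered ones, so plant lines look more alike than they are.

T cell receptors pose a related problem. A sensitive receptor raises the activation marker CD69 sooner than a weak one, but the marker approaches a ceiling. Receptors that are easily distinguished at four hours can look identical the next morning.

The mechanisms differ, but in each case the contrast expires before the experiment ends.

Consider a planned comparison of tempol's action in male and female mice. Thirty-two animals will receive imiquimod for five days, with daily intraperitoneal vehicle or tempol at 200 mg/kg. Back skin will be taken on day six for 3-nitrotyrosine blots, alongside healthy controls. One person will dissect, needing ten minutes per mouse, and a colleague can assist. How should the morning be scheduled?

Any running order leaves about a day between stimulus and measurement. The sexes correspond to the plant lines or receptors, and reduced nitration to the contrast that may expire. If it disappears in both sexes, they will seem equally unresponsive, whatever their true responses.

In males, tempol lowers the signal within 30 minutes, and diseased levels return by 24 hours despite improved pathology. Rapid replacement of nitrated protein is a plausible, untested explanation. The timing in females needs checking. Unlike a root, which can be marked daily, each mouse supplies one terminal reading, so pilot separate females at 30 minutes, a few hours and 24 hours.

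Build the morning around an additional dose. Have the colleague inject one mouse every ten minutes, balancing sex and treatment across the session and matching the time since cream application. Euthanise each animal 30 minutes after its injection and snap-freeze its skin at once.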